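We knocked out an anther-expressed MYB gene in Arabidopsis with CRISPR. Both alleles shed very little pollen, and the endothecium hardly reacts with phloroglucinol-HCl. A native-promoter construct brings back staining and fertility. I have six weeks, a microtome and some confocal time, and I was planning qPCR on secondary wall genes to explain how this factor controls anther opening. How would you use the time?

Postpone the qPCR and first establish whether opening is affected at all. Phloroglucinol responds mostly to coniferaldehyde residues, so colour can vanish while lignin remains. Such anthers may split on schedule and release little because the pollen has died. Your two alleles and rescue identify the gene, but it could influence walls and pollen separately.

Run wild type beside both alleles, with at least three biological replicates each, and give the first two steps priority.

1. Fix buds and fresh flowers covering anther stages 11 to 13, section them and stain with toluidine blue. Normally the septum has opened by stage 12 and the stomium by 13. Record pollen at every stage, because a well-filled locule at 11 can empty later.
2. Mount intact anthers in Alexander stain. Purple grains have cytoplasm, and collapsed green ones have aborted. Collecting shed pollen would miss whatever stays inside.
3. Stain surviving grains with DAPI, expecting three nuclei if they are normal, and try germinating them in vitro.
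4. Clear anthers and image the endothecium with 405 nm excitation and 420–530 nm collection, never changing settings between genotypes. Loss of autofluorescence as well as stain supports reduced deposition. Preserved autofluorescence suggests a compositional change, which needs chemistry to prove.
5. Pollinate knockout pistils with wild type, since failure to set seed reveals an additional female defect. Start reciprocal crosses between heterozygotes and wild type early, then genotype the offspring. A shortfall from 50% heterozygotes indicates a gametophytic effect.

Return to your opening hypothesis if pollen sits in closed or late-opening anthers, as it does in some secondary wall mutants. If opening is normal and the grains are collapsed, pursue pollen abortion and describe the staining as a separate trait. The evidence is too thin to give odds on these outcomes, so avoid calling either likely beforehand.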